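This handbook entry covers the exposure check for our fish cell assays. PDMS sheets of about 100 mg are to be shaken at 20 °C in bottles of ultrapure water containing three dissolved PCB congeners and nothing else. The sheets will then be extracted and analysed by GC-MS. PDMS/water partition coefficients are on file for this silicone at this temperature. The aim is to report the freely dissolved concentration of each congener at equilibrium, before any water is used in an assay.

Sheets exposed to tissue homogenates absorb lipid, which brings extra contaminant into the extract and inflates the apparent polymer concentration. That work calls for weighing before and after exposure, because tissue fat content is a poor guide to the gain. These bottles hold only water and PCBs. With no lipid to absorb, the ordinary calculation is correct.

1. Clean the sheets with solvent, dry them and record each mass, m. Cleaning removes material that would interfere with the analysis, and the mass is the denominator of the result.

2. Set up triplicate bottles, along with blank sheets in unspiked water. The replicates show precision, and the blanks reveal contamination from handling.

3. Shake at 20 °C, and take sheets from additional bottles at successive times. Continue until the concentration in the silicone levels off, since the partition coefficients apply only at equilibrium.

4. Remove each sheet with clean forceps and blot it with lint-free tissue. This keeps droplets out of the extraction solvent.

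5. Add a recovery standard, extract the sheet and quantify each congener. The standard tracks losses during preparation. Subtract the blank to obtain the amount, A.

6. Calculate the polymer concentration as C = A / m. The PCBs taken up by the sheet are held in the silicone itself, so there is no second phase to allow for.

7. Divide C by that congener's PDMS/water partition coefficient, using matching units. This gives the freely dissolved concentration at the end of the exposure. It can be well below the starting concentration, because the sheet removes PCBs from the water.

8. Compare the triplicates and inspect the recoveries. Poor agreement is a reason to look at spiking, shaking or extraction.

Report the mean and spread from step 7, with no second weighing and no lipid correction.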